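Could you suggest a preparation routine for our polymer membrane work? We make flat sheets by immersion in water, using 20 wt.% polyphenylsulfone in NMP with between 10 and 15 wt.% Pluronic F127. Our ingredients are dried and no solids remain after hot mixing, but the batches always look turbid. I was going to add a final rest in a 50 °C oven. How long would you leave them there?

Skip that rest. Heating promotes demixing here, and your formulations remain two-phase from 20 °C up to the solvent's boiling point. Complete all hot mixing and degassing, then hold the sealed batches near −16 °C, even if they gel. The minimum time isn't known, so begin with one night and go longer if turbidity remains afterward. Let them reach room temperature, still sealed, without applying heat. When they are clear and pour smoothly, cast straight away with room-temperature tools. You are relying on the slow return of separation.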